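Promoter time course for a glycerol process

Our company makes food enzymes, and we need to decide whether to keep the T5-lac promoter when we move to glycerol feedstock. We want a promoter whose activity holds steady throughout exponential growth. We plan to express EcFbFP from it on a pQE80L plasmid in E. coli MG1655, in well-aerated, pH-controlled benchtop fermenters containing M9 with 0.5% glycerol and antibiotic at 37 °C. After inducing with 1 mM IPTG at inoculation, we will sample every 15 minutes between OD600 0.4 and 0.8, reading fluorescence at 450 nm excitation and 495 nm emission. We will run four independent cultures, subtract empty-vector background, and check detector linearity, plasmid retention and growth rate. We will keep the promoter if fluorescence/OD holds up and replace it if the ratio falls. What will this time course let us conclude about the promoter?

Fluorescence per OD reflects how much reporter has accumulated, which depends on both synthesis and dilution by growth. Your window covers just one doubling, so much of the final signal comes from protein made before sampling began. With a stable reporter, even complete shutdown at OD 0.4 would only halve the ratio by 0.8, and a 30% drop midway would lower it by about 9%.

Several things that often change as a culture thickens are unlikely to trouble you. EcFbFP needs no oxygen to mature, pH is controlled, and 0.5% glycerol should last well beyond OD 0.8. IPTG is not metabolised, and you are checking plasmid loss and growth rate.

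However, the later samples have been induced for longer. From an uninduced inoculum at OD 0.05, a constant promoter would bring the ratio to about 88% of its plateau at 0.4 and 94% at 0.8. That rise could hide most of the drop just described. The later samples are also twice as turbid, which can attenuate excitation and emission and lower the ratio even with a perfectly linear detector. Subtracting empty-vector background does not correct that loss. EcFbFP also needs FMN, so strong expression risks outrunning the flavin supply and leaving some protein dark. I can't tell how large these last two effects will be, but either could make you discard a good promoter.

As planned, then, you would learn whether fluorescence per biomass holds over one doubling. I am confident that this alone cannot establish steady promoter activity throughout exponential growth.

I would sample the whole exponential phase and base the decision on synthesis rate, calculated as the increase in fluorescence per volume per unit time, divided by OD. Read the samples at a common density and correct for the dilution. If the rate falls while growth stays exponential, confirm that reporter mRNA falls too before replacing T5-lac.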